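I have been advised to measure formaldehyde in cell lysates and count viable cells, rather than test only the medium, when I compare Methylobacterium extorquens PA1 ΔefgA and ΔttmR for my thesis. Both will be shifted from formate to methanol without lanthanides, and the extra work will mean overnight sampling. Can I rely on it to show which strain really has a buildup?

Yes. These measurements separate two mutants that look alike by supernatant. ΔefgA shows roughly double the wild-type internal peak and loses viability, while ΔttmR stays normal in both respects. They won't identify what delays ΔttmR.

Sample both mutants and wild type across the lag. Plate for counts, bead-beat well-drained pellets from 5 mL of culture, and assay the lysates with Purpald. Scale each result by resuspension volume divided by total cell volume. Assign buildup only where that value exceeds wild type's, and take an accompanying fall in counts as support for toxicity.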